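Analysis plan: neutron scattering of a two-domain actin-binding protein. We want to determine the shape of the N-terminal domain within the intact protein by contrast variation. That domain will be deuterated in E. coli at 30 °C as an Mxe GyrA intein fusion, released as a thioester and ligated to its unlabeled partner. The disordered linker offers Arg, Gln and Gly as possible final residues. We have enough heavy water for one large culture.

The contrast between domains comes from molecules whose deuterated half was expressed, stayed on the intein until harvest, underwent thiolysis and then ligated. These four factors multiply. Cleavage tables favor Arg and Gln, but such junctions can hydrolyze inside the cell, leaving nearly half the deuterated domain unable to ligate.

We will therefore end the fragment at Gly. Despite its poor ranking, it typically loses a tenth or less and releases well with enough thiol. Support for this choice is narrow and laboratories disagree, so we will first test it and a backup junction in ordinary medium, for six hours at 25 °C.

On a thiol-free gel, we will divide each band's intensity by its molecular mass and calculate loss as free intein / (free intein + fusion). We will cleave on chitin with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature, then ligate near 1 mM. The construct giving the most ligated protein per liter will receive the heavy water.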